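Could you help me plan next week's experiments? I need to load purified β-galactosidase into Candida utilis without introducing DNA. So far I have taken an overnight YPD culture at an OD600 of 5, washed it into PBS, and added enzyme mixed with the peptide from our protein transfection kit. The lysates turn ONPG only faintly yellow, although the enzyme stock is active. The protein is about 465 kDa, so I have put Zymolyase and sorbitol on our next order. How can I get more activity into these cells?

You can hold that order. With the peptide reagent Xfect, intact C. utilis takes up this enzyme about as well as spheroplasts do, despite its size. Digesting the wall would give you extra work and fragile cells for no established gain.

Change your buffer first and your harvest time second. Early-log cells in salt-free MES should give roughly two to three times the activity of the standard PBS procedure.

1. Dilute the overnight culture into fresh YPD, let it regrow, and collect it before the OD600 reaches 1.
2. Wash the cells and suspend them at about 4 × 10⁷ per mL in 10 mM MES, pH 6.0. Add no salt.
3. Let 4–5 µg of enzyme per reaction complex with Xfect for 30 minutes at room temperature. Prepare a matching tube without peptide.
4. Add the mixtures to the cells and leave them for about an hour at 30°C.
5. Wash in PBS. Give any cells you intend to culture 30 minutes in YPD at 30°C.
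6. Treat the assay samples with 1% trypsin in PBS for five minutes at 37°C, because washing leaves enzyme stuck outside. Wash again and lyse.
7. Add ONPG, calculate OD420/(minutes × assay volume in mL × OD600), and read the result against a standard curve. Compare it with the tube lacking peptide.
8. Dip a separate sample briefly in 50 mM citrate, pH 4.0, return it straight to PBS, and image it with a permeant fluorogenic substrate. The rim should dim while the interior stays lit. Titrate the substrate, since this species can saturate images.

This advice rests on one reagent and very few strains, so run MES beside PBS at both early and mid-log phase on your first day. Assay free enzyme in both buffers as well, so that you do not mistake a more active enzyme for better delivery.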